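A mouse heart cell's electrical impulse typically lasts some tens of milliseconds. Block its late sodium current and it ought to end sooner. With ranolazine it ends later, although the current really is inhibited, probably because other currents are affected too. A drug's side action can bury its advertised one.

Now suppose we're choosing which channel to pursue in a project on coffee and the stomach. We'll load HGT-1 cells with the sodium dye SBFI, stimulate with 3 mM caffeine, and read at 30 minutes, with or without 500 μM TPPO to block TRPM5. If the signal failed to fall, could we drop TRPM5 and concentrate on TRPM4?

We'd be judging a channel through a drug, using a readout that adds up everything the drug does. Read TPPO for ranolazine and fluorescence for duration, and you can see how we might abandon a channel that matters.

And in these cells we would. That much TPPO raises the signal about as far as caffeine does, and both together go twice as far. Other channels are suspected, though unproven. Yet silencing TRPM5 takes away most of caffeine's effect. Don't reach for nicotine, which lowers the baseline, or 9-phenanthrol, which overlaps the dye's spectrum. Knock down each channel separately, check the transcripts, and compare caffeine responses against mock and non-targeting controls, six wells per condition in at least four independent runs.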